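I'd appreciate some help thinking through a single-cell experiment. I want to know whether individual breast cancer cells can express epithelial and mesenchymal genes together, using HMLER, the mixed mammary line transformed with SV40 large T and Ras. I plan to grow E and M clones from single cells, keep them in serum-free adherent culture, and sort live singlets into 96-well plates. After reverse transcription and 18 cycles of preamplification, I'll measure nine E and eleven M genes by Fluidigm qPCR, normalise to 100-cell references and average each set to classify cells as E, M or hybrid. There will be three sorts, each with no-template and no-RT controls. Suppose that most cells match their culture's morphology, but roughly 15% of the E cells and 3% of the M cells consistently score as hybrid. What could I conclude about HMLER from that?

The obvious reading is that individual HMLER cells can express epithelial and mesenchymal genes together, and that this state is more common in your E cultures than in your M cultures. Single-cell measurement is what allows that conclusion, since a bulk sample could give the same mixed profile simply by containing both cell types. Agreement across three sorts, with clean no-template and no-RT controls, would make it convincing.

What might undo it is that each culture descends from one founder. A founder could carry an unusual integration site, Ras level or epigenetic state that makes its descendants especially likely to become hybrid. Repeated sorts of the same clone would reproduce that quirk, so 15% and 3% need not be the frequencies among E and M cells in the parental line. This would matter if your aim were to estimate those frequencies.

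Your question, however, is whether co-expression can occur in a single cell. An unusual clone is still made of HMLER cells, and a shift in frequency from 15% to 5% or 30% would leave the answer unchanged. For cloning to mislead you, it would have to create a state otherwise unavailable to these cells, and do so independently in both E and M founders. That is unlikely. Cloning actually helps here, because hybrids within a culture descended from one cell cannot be explained as a separate lineage carried over from the original mixture.

The straightforward reading holds. You could conclude that HMLER cells can co-express E and M genes at the transcript level, and that both epithelial and mesenchymal clones contain such cells, at about 15% and 3% respectively in the clones you tested under serum-free adherent conditions.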